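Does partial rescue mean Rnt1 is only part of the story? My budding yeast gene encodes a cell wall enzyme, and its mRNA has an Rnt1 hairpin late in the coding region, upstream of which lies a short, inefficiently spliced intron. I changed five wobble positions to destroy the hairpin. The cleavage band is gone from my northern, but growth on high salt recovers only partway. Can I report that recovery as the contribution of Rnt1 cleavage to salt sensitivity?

That number could understate the contribution of Rnt1, even with cleavage completely blocked. Your new bases may form a splice acceptor that pairs with the upstream donor, letting the spliceosome send transcripts into decay. The missing cleavage band cannot exclude this. The central test is to compare independent alleles and see whether disabling the donor restores the missing rescue.

1. Read the edit with its flanks. Look for a new pyrimidine followed by adenine and then guanine, especially after a pyrimidine-rich tract and a plausible branch point. Choose other codons if you find one.

2. Delete a few codons in frame at the hairpin tip, and verify that the shortened enzyme works. If the alleles disagree, investigate before estimating anything.

3. Run RT-PCR from upstream of the donor to beyond both the edit and the native acceptors, and sequence unexpected products. A nuclear exosome mutant helps expose unstable ones. Confirm loss of cleavage in each allele by northern blot.

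4. Disable the donor alone and in your recoded allele, then grow all strains side by side. Suspect added splicing if recoding rescues less than deletion, recoding plus the donor mutation matches deletion, and the donor mutation alone does little. Ideally include deletion plus the donor mutation, because losing the donor also removes native splicing and may alter nuclear retention.

5. Base your estimate on the allele without new junctions. If your recoded allele has none and agrees with the deletion, either will serve.

6. Follow full-length RNA and both pathways' intermediates across salt concentrations and times. Cleavage may dominate in moderate stress, while growth in severe stress may require blocking both routes. Splicing-mediated decay can pause after salt shock and resume within an hour.

The evidence for this artifact is limited to one gene, with the extra decay inferred genetically, so its frequency is unknown and there is no correction factor. Measure growth rates if you need a magnitude.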